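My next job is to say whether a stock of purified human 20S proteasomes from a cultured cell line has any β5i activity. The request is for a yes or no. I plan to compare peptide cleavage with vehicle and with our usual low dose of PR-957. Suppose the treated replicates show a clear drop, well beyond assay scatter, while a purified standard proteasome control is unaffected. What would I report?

Before answering, I should recall when this dose can mislead. Purified human β1–β2–β5i proteasomes take more PR-957 to shut down than immunoproteasomes do. If I were dividing the total activity into percentages, I could end up counting part of that intermediate as standard proteasome. For that job I would titrate the intermediate with my peptide and, if necessary, look for a higher dose that still spared β5.

Here I only have to establish presence. The unaffected control tells me that the drop is not inhibition of standard β5, and the drop is too large to be noise. My evidence is the activity that disappeared.

Could the activity left behind overturn that? If some of it is unblocked β5i, the answer is still yes. If all of it comes from other subunits, the answer is again yes. Preparing purified intermediate would cost time without affecting what I write.

Given that result, I will stay with the usual dose and report that the stock contains active β5i.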